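Does a sample stop changing once it is put away? The metabolite NAD+ declines in blood dried on cards, yet can rise in frozen water extracts of those cards, probably because surviving enzymes make more. Cards coated with a protein denaturant largely prevent the rise. Whatever is left active at collection can go on rewriting the result.

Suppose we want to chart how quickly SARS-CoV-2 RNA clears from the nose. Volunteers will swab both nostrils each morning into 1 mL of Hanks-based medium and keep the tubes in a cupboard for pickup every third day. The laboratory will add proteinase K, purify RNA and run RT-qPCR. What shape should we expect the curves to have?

Here too, raw biological material waits with its enzymes intact, so readings may reflect the wait as well as the donor.

| Part | Blood extract | Swab |
|---|---|---|
| Target | NAD+ | Viral RNA |
| Probable agent | Blood enzymes | Nasal RNases |
| Wait | Freezer | Cupboard |
| Error | Gain | Loss |

The direction differs because RNases only destroy their target. Suspect a sawtooth on the true decline, with each pickup's oldest swab reading lowest relative to its true value. This could pass for clearance followed by rebound.

Put the proteinase K in before the swab. Issue tubes holding 1 mL of nuclease-free water with 0.4 mg/mL enzyme, replacing the Hanks medium. The dilute enzyme keeps at room temperature, so a batch serves for two weeks. On limited evidence, it holds viral RNA in nasal fluid steady for three unrefrigerated days, probably by digesting RNases. Confirm this with spiked nasal fluid and paired patient swabs. Within three days of swabbing, heat each unopened tube for 30 minutes at 37°C and 30 at 75°C, then purify, treating it as infectious until inactivation is validated.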